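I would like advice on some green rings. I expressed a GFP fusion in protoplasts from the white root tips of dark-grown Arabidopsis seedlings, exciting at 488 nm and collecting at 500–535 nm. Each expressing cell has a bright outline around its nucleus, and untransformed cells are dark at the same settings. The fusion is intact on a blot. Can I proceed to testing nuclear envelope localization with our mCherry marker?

Yes, coexpress the marker, image the two channels sequentially and compare intensity profiles across the nuclear rim in several cells. Green rings need lifetime or spectral verification when they surround chloroplasts, whose autofluorescence can imitate envelope GFP at these settings. Your dark-grown root tips have no chloroplasts, so that source is absent, and your untransformed cells show no other background. You can read the signal as GFP in the ordinary way. If the profiles coincide, report that the fusion colocalizes with the nuclear envelope marker.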